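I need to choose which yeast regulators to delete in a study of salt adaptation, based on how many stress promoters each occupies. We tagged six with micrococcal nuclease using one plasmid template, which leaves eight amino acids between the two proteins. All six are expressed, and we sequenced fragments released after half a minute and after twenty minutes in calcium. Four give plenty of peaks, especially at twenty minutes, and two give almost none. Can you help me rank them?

Leave the two blank regulators unranked for now. Eight residues can prevent a bound protein's nuclease from cutting, probably when its tagged end lies far from DNA, so you could discard your best candidates. Evidence for that mechanism is limited, but retagging tests the construct directly. Rebuild the shared template with about 33 mostly hydrophilic linker residues, including 3×FLAG, and confirm enrichment at known sites for all six. Then rank by promoters cut at half a minute, after subtracting a normalized free-nuclease control. Count late peaks with poor motifs only if independently validated.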